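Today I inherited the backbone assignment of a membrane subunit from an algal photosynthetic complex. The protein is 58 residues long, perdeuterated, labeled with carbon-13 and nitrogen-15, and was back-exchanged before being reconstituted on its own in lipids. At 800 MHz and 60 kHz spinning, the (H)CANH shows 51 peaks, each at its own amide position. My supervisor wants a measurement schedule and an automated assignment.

The usual route is six carbon-matching 3D spectra, and its weakness is that carbons are grouped only by the amide they share. In a protein approaching 300 residues, amides overlap and many neighbors look plausible, so automation can stall at around a quarter of the sequence. That is when a 4D CO/CA pair or a 3D nitrogen-linking pair belongs in the initial budget.

My chain has 58 residues, and its observed amides are all distinct. Every carbon peak will have one owner, and there are few candidate neighbors. I will schedule the ordinary six.

1. I already have (H)CANH, so I will run short tests of the others to estimate how long each needs.

2. I will record (H)(CO)CA(CO)NH to complete the CA links, (H)CONH and (H)CO(CA)NH for CO, and (H)(CA)CB(CA)NH and (H)(CA)CB(CA)(CO)NH for CB.

3. I will reference the spectra consistently, pick the peaks and make sure that each experiment is defined in the FLYA library.

4. I will set tolerances of 0.07 ppm for protons and 0.4 ppm for carbon and nitrogen, then do ten runs with a population of 50 and 15,000 iterations.

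5. I will accept shifts on which at least 80% of runs agree. A residue will count only if it has two or more assigned backbone atoms and lies in a stretch of at least two residues.

6. I will walk through every stretch in the spectra, since agreement between runs does not prove correctness, and fill in what I can manually.

If a few residues remain missing, I will first check for prolines, mobile ends and sites that did not back-exchange, whose absent amide signals extra dimensions could not supply. The schedule going to my supervisor lists the five remaining 3Ds.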